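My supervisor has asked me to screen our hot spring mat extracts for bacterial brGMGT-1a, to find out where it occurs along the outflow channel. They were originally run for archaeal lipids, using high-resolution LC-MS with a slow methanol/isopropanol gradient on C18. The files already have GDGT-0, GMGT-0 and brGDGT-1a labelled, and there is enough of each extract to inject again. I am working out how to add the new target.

The natural first move would be to measure how far GMGT-0 runs ahead of GDGT-0 and subtract that interval from the brGDGT-1a time. That would probably send me to the wrong side of the peak. The branched pair appears to elute in the opposite order, for reasons that are not established, with brGMGT-1a forming a doublet some 0.4 and 0.7 minutes behind brGDGT-1a.

So I will pull out m/z 1019.994 within 3 ppm, begin on the tail of brGDGT-1a and cover the next minute, then survey the whole run. Any hit could also be brGDGT-1b, whose formula is identical. I will reinject for MS/MS and accept only peaks that resist losing a complete alkyl chain.

The evidence for the timing is narrow, and mats may differ from marine material. Running a characterised extract in both normal and reversed phase will let me check the assignments and local spacing. After that, I can total the confirmed peaks across their adducts and compare sites relative to an internal standard.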